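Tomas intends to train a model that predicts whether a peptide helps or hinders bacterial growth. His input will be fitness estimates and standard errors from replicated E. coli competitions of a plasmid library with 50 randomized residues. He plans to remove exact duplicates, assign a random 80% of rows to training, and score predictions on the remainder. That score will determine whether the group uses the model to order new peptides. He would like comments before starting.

The split needs to change. Removing exact duplicates leaves near-identical relatives, which can clear read filters in every replicate. A single family may make up about a fifth of the rows. A random split would put its members on both sides, and if they share similar fitness, the model could score well just by recognizing them. That would say little about new peptides.

Tomas should first compute pairwise Hamming distances, meaning residue mismatch counts, over the insert and its constant flanks. He should form single-linkage clusters at cutoffs from 6 to 29, choose a cutoff with stable membership, and report the numbers of sequences and families.

He should then assign whole families to training or testing. Keeping only the member with the smallest fitness standard error from each family is a simple way to stop a large one from dominating either the fit or the score. The score's interval should come from resampling test families.

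If the model clearly beats a constant prediction on those unseen families, the group can use it to guide the order. Otherwise, the order should wait.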